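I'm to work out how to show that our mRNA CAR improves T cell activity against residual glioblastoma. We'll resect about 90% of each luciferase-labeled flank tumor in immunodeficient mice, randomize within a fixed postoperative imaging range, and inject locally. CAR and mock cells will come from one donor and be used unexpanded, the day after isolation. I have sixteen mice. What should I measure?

Uneven surgery is the obvious worry, but the imaging range and randomization cover that. I'm less easy about a baseline that is itself a living treatment. If it pushes the outcome far enough, there's no scale left on which to see anything more. Bacterial gene silencing has this trouble: the sugar used to switch it on can suppress the target gene unaided, probably through catabolite repression, leaving little to knock down in matched controls.

My equivalent is mock cells meeting a tiny remnant. If they eliminate it, counting cures will make a working CAR look worthless. And unexpanded cells can clear roughly 80–100% of such tumors, on sparse evidence and for unknown reasons.

So one-month remission goes second. My primary endpoint will be change in log bioluminescence during days 2–8, with scans after surgery and every other day. I'll propose five days of expansion and two doses, since expansion reduces background cures, and with that regimen CAR activity precedes control regression. If we stay with unexpanded cells, I'll verify the timing with this donor before committing the sixteen mice.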